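Three sugar peaks can shrink in an assay whose enzyme accepts only one. The sugars were made by an interconverting enzyme, supposedly filtered out, and traces of it probably keep turning the other two into the true substrate.

An edit at the start of a gene can also leave a remainder, probably because translation begins further along. The mutant then passes for a knockout while still making protein. Each mistake comes from assuming that a removal was complete.

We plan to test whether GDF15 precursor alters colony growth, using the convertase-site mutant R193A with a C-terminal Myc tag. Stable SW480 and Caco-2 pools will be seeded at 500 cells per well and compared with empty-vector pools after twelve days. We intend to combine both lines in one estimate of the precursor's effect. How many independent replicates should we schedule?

Combining the lines assumes that the mutation stops cleavage in both. Like the filter and the edit, it may let something through, in this case mature GDF15 acting over twelve days. The precursor would get the credit, and more replicates would only make that error more precise.

R193A resists processing in SW480, but blots of Caco-2 medium still show mature-sized protein. A second convertase motif at residues 209–212 is a possible, untested cause. Settle the following before fixing replicate numbers.

1. Scan the complete precursor for arginines separated by two residues.
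2. Blot reduced medium from empty-vector, wild-type and mutant cells of each line.
3. Calculate mature signal (12–15 kDa) as a fraction of mature plus precursor (35–40 kDa).
4. Replace the line or construct wherever the mutant's fraction is appreciable, and base replicate numbers on pilot variation in those that pass.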